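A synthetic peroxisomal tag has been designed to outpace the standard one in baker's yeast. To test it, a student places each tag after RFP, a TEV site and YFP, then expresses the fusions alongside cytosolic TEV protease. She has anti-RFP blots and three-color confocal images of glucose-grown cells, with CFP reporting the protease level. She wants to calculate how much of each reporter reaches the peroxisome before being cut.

Every RFP molecule has one of three histories: cut outside, imported and left intact, or imported and then cut. Call these amounts X, Y and Z. She wants f = (Y + Z)/(X + Y + Z), but the blot's intact fraction is Y/(X + Y + Z).

The missing Z can be large, probably because peroxisomes import folded reporter with protease attached. This mechanism is unproven, but she can detect the undercount by comparing her blot fraction with her imaging fraction.

Images separate X from Y + Z, since RFP stays where it was cut. She should outline peroxisomes with YFP in unsaturated images taken at identical settings, subtract background, and divide mean peroxisomal by mean cytosolic RFP brightness to obtain B.

Brightness tracks concentration, so with peroxisomal volume share v, the ratio (Y + Z)/X equals Bv/(1 − v). Rearranging gives f = Bv/(Bv + 1 − v), with v ≈ 0.0085.

The fractions are approximate. Provided that protease levels and v match, both compartments have measurable RFP, and protease-free controls are punctate, the tag with higher f is faster.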